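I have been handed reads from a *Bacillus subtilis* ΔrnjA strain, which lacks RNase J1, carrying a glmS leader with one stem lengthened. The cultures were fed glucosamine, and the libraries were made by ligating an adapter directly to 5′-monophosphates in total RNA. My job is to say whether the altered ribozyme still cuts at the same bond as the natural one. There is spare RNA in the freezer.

Ordinarily I would put the cut just before the tallest peak, but that would make an unchanged ribozyme look as though its site had moved. Self-cleavage leaves a 5′-hydroxyl, which our adapter cannot join. In this strain, an unidentified activity then removes two nucleotides and exposes a monophosphate. Counting the first nucleotide after the cut as +1, I should see almost nothing there and a clear peak at +3.

So I will subtract two nucleotides, along the transcript, from the first strong peak before comparing it with the natural site. Peaks slightly farther down may be further trimming of the same product.

Since this leader is altered, I want direct confirmation. I will use the frozen RNA for end-enriched sequencing with cDNA circularization, which ignores phosphorylation and should reveal +1. If doubt remains, I will map the upstream fragment in a strain lacking the four known 3′ exonucleases, dephosphorylating before ligation. Its last nucleotide should sit immediately before +1, leaving a two-nucleotide gap to the monophosphate peak.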